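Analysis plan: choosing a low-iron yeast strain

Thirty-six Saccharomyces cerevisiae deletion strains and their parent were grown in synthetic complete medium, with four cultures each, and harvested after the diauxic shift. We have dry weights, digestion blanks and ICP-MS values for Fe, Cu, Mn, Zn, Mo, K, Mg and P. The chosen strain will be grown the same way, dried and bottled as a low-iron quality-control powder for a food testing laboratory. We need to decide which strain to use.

Rank the strains by measured iron per gram of dry biomass, and take the lowest reproducible values forward. Such a ranking can mislead when iron content stands in for iron uptake, because uptake mutants in sufficient medium may keep normal iron and show only raised molybdenum. Here the product is a control powder, and total iron is itself the property required. A strain with impaired uptake but normal iron content would be of no advantage, so Mo will play no part in selection.

Subtract digestion blanks, divide by dry weight and correct for any plate effect. Confirm that readings exceed the limit of quantification, and investigate isolated high values for contamination. Report each strain's mean iron content and confidence interval alongside the parent's.

Regrow the three lowest strains that give adequate biomass in independent batches, since the extremes of any ranking partly reflect chance. Choose the one whose iron stays lowest across batches. After drying and mixing, measure iron in several bottles to establish uniformity and assign the powder's working value.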